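A microbiologist would naturally assume that purified, RNase-treated DNA gives a clean blot for DNA:RNA hybrids. But double-stranded RNA survives the cleanup and binds the same antibody, in amounts that differ between strains. Specific digestions are needed to tell the two apart.

A chemist might similarly trust weight lost on heating to measure a nanotube's polymer coat. The coated tubes probably burn too, inflating the answer despite a bare-tube blank. Nitrogen analysis singles out the polymer. In both fields, a sensible precaution leaves an unselective measurement unselective.

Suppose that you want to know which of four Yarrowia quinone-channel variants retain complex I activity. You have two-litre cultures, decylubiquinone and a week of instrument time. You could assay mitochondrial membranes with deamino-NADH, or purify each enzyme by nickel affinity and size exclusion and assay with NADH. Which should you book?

Purification is your sensible precaution, but NADH oxidation remains as undiscriminating as the antibody or the balance. The alternative dehydrogenase NDH2 adds to it just as leftover RNA adds to the blot, so inactive variants can look active and piericidin-resistant.

Book the membrane assay. NDH2 can pass through both columns in variable amounts, whereas deamino-NADH essentially excludes its contribution. Use 200 µM, with and without 1 µM piericidin A, and keep that donor if you purify later. Compare raw rates with inhibited wild type before correcting for complex I content, since a variant at 25% content would have its background quadrupled.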